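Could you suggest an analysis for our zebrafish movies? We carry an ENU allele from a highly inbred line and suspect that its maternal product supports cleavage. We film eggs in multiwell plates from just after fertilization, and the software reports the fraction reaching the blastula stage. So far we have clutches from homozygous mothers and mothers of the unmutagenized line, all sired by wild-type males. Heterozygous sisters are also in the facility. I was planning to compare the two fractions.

A quick comparison could declare the allele harmless when the two groups actually fail at different steps. Inbred mothers may produce many eggs that never divide, while mutant embryos start dividing and then falter.

1. Film the heterozygous sisters' clutches alongside both existing groups, with the same male stock. Keep the inbred line, since sisters can mask recessive background defects and exaggerate your effect.

2. Compare those controls. A large gap means the endpoint alone cannot settle a partial effect.

3. Read cleavage stage at two fixed ages for at least 150 eggs per cross, across several mothers. Fit an ordinal logistic model with genotype and age, allowing for clutch and repeated observations. Apply Holm correction to all three contrasts.

4. Identify where the inbred controls stall. Refit without such embryos in any group, and present both analyses with the proportions omitted.

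Look for controls that now match and mutants that lag behind both. Mutants resembling the inbred line leave background as a sufficient explanation. If both defects strike the same stage, outcross or use transgenic rescue.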